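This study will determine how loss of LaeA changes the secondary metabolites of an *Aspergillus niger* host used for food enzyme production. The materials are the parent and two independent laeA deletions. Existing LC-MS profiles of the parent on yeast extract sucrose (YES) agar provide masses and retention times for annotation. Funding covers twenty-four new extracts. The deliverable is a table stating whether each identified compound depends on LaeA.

The primary comparison will use Czapek yeast autolysate (CYA) agar, with YES as a secondary condition. Although YES yields slightly more compounds, it removes the need for LaeA in asperrubrol, atromentin and JBIR86 production and would understate dependence if used alone.

Four plates per strain and medium will be extracted after seven days in darkness at 25 °C. For every compound, mean mutant peak area will be divided by mean parent area within each medium. Media will never be pooled, because production on YES could obscure a loss on CYA.

A decrease or increase shared by both deletions will count as dependence on that medium, and peaks unique to the mutants will count as gains. Loss on CYA with retention on YES will be classified as bypass. Unchanged compounds will be recorded as not requiring LaeA under that condition, and those absent throughout as untested.

Differences in culture pH will prompt a follow-up at controlled pH. Because prior evidence covers a single lineage, the YES arm will check whether bypass occurs in this host.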